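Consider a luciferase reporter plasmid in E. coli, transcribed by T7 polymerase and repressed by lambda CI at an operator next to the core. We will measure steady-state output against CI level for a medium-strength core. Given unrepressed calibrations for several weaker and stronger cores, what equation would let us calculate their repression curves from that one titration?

Define drive as x = T/K_A, the polymerase level over the core's activation constant. Give the empty, polymerase-bound and repressor-bound promoter weights of 1, x^m and (R/K_R)^n, where R is repressor level. With background β and amplitude α, competition yields

G = β + αx^m/[1 + x^m + (R/K_R)^n].

As R grows, this approaches β for every core. Real T7 promoters plateau higher, at a level that depends on the operator and rises with drive, so this equation overestimates repression.

The missing contribution must survive large R, which places it outside the fraction. Its mechanism is unknown, but making it proportional to drive works:

G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx.

The limit becomes β + δx, so δ = (plateau − β)/x. Take β from a no-polymerase control, and confirm that CI still rises along the plateau. Fit K_R, n and δ for this operator arrangement, then change only K_A between cores.

Test the predicted floor on a very different core, using a log scale. Keep δ if it matches, and otherwise measure each condition.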